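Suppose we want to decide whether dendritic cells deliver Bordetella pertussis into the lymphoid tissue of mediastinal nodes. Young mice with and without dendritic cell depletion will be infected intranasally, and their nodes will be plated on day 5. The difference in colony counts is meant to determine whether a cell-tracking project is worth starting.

Write the colony count as C = I + P, for interior and peripheral bacteria. Some strains give a large C on day 5 while sections show only peripheral organisms, so a change in C cannot be assigned to I.

Separating the terms requires matched, same-day nodes, with stained bacteria counted across whole sections in B-cell zones, T-cell zones, capsule and surroundings. Imaging a volume fraction f should reveal about C × f bacteria if all are interior, with C measured per node. Sample several depths until that comfortably exceeds two.

Start cell tracking if intact bacteria occupy control lymphocyte zones and depletion reduces them.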